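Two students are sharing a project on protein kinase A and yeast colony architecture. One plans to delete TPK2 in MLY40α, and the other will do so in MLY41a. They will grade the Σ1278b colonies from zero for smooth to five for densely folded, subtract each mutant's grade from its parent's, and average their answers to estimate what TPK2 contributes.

Estimate the effect only in a parent whose RIM15 is sequenced and intact, which here should be MLY41a. The reason follows from what each subtraction contains.

Let W be the MATa parent's grade and t the loss from deleting TPK2. That pair gives W − (W − t) = t.

MLY40α starts lower by two small amounts: a, from mating type itself, and r, from its RIM15 nonsense allele, 1216G>T. Its grade, W − a − r, still looks respectable. Deleting TPK2 then removes t plus an interaction loss, s. That pair gives t + s, and the students' average becomes t + s/2. For tpk2Δ, as for mga1Δ, the interaction outweighs the weak single-gene effect, so averaging remains misleading.

To isolate s, cross the MATa knockout to a differently marked MATα rim15Δ. Within each mating type, where a cancels, calculate from several segregants per genotype:

s = double-mutant loss − tpk2Δ loss − rim15Δ loss.

A positive value suggests synergy, though ordinal grades make this approximate, and rim15Δ is typically more severe than the stop. Confirm it by repairing RIM15 in the MATα knockout, which should regain folds.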